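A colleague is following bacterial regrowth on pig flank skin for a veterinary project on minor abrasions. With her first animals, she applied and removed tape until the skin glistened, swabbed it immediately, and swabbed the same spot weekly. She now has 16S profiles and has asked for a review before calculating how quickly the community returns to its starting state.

Most people would measure distance from that first swab, but it may contain mostly contaminants, because stripping removes the layers that bacteria inhabit. On human upper buttock, about 10 strips give a deep baseline, while 15 make a wound without detectable bacterial DNA. Findings vary between labs, and pigs need their own calibration. She should run 16S qPCR across strip counts and choose the deepest level reliably above blanks. In the next animals, she should sample that depth and the surface on separate patches, then wound the other flank, allowing one patch per visit.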